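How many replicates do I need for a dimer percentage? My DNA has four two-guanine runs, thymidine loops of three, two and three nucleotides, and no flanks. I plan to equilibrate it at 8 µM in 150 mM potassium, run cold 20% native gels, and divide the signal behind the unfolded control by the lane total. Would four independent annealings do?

Before choosing a number, look at how "dimer" is defined: by a place on a gel. Different molecules can reach one place when shape offsets size, and replication only repeats the misassignment. Bacterial plasmids get miscounted this way, when a circle opened by nuclease lands on a similarly sized linear plasmid and the two pass for one.

Your slow zone holds multimers, but it can also hold a one-stranded chair with anticlockwise loops, which your loop lengths suggest, though on few examples. You could get a precise, large dimer percentage from almost pure monomer.

Loop topology alone can put a two-tetrad monomer behind its unfolded strand, so assign the band before replicating. Heat and cool near 8 µM at 0.2°C per minute, reading 295 nm, where hysteresis points to multimers. By NMR, a monomer gives eight imino peaks, several above 12.0 ppm, all lost immediately in D2O. Dilute DNA and potassium tenfold, separately, and see which peaks gain relative intensity. Those are monomer, and multimers visible at 400 µM may be negligible at your loading.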